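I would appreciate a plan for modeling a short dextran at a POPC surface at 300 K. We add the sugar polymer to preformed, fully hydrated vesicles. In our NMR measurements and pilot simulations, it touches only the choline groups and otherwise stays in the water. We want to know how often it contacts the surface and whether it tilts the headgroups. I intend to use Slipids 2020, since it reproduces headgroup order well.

Your choice is reasonable. The 2020 release becomes a concern when a solute lies among the esters or upper chains, because it distorts sn-1 order and removes the depth offset between the esters. Your dextran reaches only the cholines, so your measurements do not use that geometry, and the improved headgroup description is what counts.

Go ahead with 2020. Prepare one bilayer with dextran and one without, leaving enough water that the polymer cannot bridge periodic images of the membrane. Use Verlet lists, particle-mesh Ewald, dispersion corrections and 1.4 nm cutoffs in both. After equilibration, make the usual comparison of the bare bilayer's area, thickness and headgroup order with experiment.

Define a contact distance from the dextran–choline distance distribution, and report the fraction of frames with at least one contact. For tilt, measure the angle between each phosphorus-to-nitrogen vector and the outward normal. Compare lipids touching dextran with those in the bare bilayer. Start several runs from different polymer positions, and use their spread to judge whether any change in tilt is real.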